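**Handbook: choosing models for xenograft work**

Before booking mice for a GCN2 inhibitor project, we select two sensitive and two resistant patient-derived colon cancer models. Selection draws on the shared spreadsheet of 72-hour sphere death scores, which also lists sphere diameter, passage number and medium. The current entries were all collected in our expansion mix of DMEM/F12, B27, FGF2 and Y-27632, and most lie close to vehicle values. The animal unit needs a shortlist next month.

1. Rerun every apparently resistant candidate with and without Y-27632 before shortlisting it. The supplement can eliminate core killing by GCN2 inhibitors, so ranking the existing scores could put sensitive models in your resistant group. Treat this as something to verify, since evidence is sparse and inconsistent across labs.
2. Allow about three days for compaction, wash, and give drug or vehicle in both media for 72 hours. Skip starvation, because spheres generate their own nutrient shortage. Make sure withdrawal leaves them healthy and similarly sized and packed.
3. Quantify dead-cell fluorescence separately in centre and rim, using integrated density − (object area × mean background). Rank by the core increase over vehicle without Y-27632, and confirm apoptosis with cleaved PARP.
4. Record TP53 status and carry a responsive wild-type control, as this death appears to depend on intact p53.
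5. Accept a model as a non-responder only once the drug suppresses its starvation-induced ATF4, since inactive compound also gives negatives. Keep glutamine-deprivation death scores out of the ranking, because inhibition increases them in some hands and lowers them in others.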